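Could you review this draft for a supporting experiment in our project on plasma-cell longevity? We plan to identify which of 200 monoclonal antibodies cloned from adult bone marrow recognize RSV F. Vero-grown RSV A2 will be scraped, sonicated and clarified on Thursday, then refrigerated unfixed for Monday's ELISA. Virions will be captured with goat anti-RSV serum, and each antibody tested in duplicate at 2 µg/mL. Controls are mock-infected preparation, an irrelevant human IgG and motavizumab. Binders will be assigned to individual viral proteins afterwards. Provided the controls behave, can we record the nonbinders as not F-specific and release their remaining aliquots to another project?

To call a nonbinder not F-specific, we need the plate to display the F epitopes that our antibodies could recognize. Let's see how much the controls establish. Mock preparation and irrelevant IgG deal with background. Motavizumab shows that F is captured and accessible despite the goat serum. A concentration of 2 µg/mL should be ample for most affinity-matured antibodies, and Vero-related truncation of G has little bearing on F. Strain-specific antibodies could be missed with A2, but F is well conserved, so they should be a minority.

The weaker step is treating F as a single antigen. Its prefusion form is metastable and converts irreversibly to the postfusion form. We are scraping and sonicating the preparation, then leaving it unfixed for four days. We cannot say how much prefusion F will remain on Monday, but both handling and storage favour its loss. Motavizumab binds site II, which is present in both conformations, so it would give a strong signal even if conversion were nearly complete.

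Now suppose one of our antibodies recognizes site Ø or site V. Its epitope disappears on conversion, both duplicates read negative, and all three controls behave. This would be no rare exception, because prefusion-specific antibodies make up a substantial part of the F response in repeatedly infected adults, who are the source of our marrow. Assigning binders to proteins afterwards cannot recover them, since only positives reach that step. We would bias the specificities attributed to long-lived plasma cells and give away the material needed to correct the error.

So we should not release the aliquots on this screen, as there is a substantial risk that real F antibodies will be among the nonbinders. We should first test those against prefusion-stabilized recombinant F, with a prefusion-specific antibody such as D25 confirming the conformation on that plate. Antibodies negative in both assays can then be recorded as having no detectable F binding and released.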